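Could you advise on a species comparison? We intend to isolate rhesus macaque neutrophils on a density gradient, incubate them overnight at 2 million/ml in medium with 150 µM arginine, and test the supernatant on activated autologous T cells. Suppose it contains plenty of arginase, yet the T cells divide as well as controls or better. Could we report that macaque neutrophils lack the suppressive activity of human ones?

That claim would rest on one snapshot of a medium that is still changing. An enzyme assay shows what the enzyme can do under ideal conditions, while the damage it does to a nutrient supply builds up with time. Until enough is gone, anything faster acting can set the result. Your overnight harvest could thus make a potentially suppressive cell look harmless, and you would announce a species difference that may not exist.

Human neutrophils would give just the result you describe. They release a small T cell stimulatory factor within minutes, and their supernatants can enhance proliferation through 24 hours, even when rich in arginase. Suppression takes over after roughly 48 to 72 hours of conditioning. For macaques, that sequence is only a suspicion.

To settle it, condition medium with both species side by side for 30 minutes and one, two and three days. Give duplicate wells 1 mM nor-NOHA throughout, include inhibitor-only controls, and measure the remaining arginine. If macaques follow the human pattern, the late harvests should suppress, and the inhibitor should prevent it.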